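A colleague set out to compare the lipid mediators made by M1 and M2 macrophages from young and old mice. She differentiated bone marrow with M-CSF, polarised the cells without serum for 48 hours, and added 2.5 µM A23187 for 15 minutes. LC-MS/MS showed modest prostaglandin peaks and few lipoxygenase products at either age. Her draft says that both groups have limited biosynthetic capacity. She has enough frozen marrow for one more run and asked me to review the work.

Spend the remaining cells on a different trigger, sterile-filtered Staphylococcus aureus-conditioned medium. Brief ionophore treatment can stimulate polarised mouse marrow macrophages poorly, so small peaks do not establish limited capacity. Conditioned medium tends to yield substantially more cyclooxygenase and 5-, 12- and 15-lipoxygenase products.

In six-well plates, cover the cells with 1.5 mL PBS containing 1 mM calcium chloride. Add 15 µL (1% v/v) from a single ready-made batch and leave for 3 hours at 37 °C. Include 1% uninoculated broth controls for every phenotype and a cell-free stimulus blank. Collect into 3 mL ice-cold methanol with deuterated standards, hold at −20 °C for over 2 hours, centrifuge, acidify and extract on C18.

Match the age groups by sex, since female cells may make several times more mediators. The M2 cells may still be poor in 12/15-lipoxygenase products.

The evidence is thin, laboratories disagree, and the longer incubation may explain some of the advantage. Check viability and protein-normalised stimulated-to-broth ratios in a few wells first, adjusting dose and time if either disappoints.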